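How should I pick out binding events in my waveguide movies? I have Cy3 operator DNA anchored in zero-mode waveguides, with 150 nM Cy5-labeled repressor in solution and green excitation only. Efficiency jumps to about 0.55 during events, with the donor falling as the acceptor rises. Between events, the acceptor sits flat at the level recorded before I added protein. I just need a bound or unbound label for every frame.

Most people would start with a cutoff halfway between the two FRET states, and that is right for your data. It fails when labeled protein sticks to the well and produces a wandering acceptor signal with no matching donor drop. Your acceptor baseline stays flat at its protein-free level, so that stray signal is absent.

Correct for background and bleed-through, discard donor blinks and bleaching, and divide acceptor intensity by total intensity. If your corrected states lie near zero and 0.55, call frames above roughly 0.28 bound.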